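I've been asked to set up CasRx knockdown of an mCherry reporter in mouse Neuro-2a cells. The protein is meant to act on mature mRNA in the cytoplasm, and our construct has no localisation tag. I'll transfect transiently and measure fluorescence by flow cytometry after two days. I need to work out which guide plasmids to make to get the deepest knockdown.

My default would be U6, but in human cells those guides stay mostly nuclear and serve cytosolic CasRx poorly. U1 does better there. Mouse cells need checking.

I'll join 400 bp of human U1 promoter, a starting adenosine, the repeat and a 23-nucleotide spacer, and the native downstream region and 3′ box, dropping the snRNA body with its Sm site and stem-loop 4. I'll compare equal doses against U6 in replicate, each with its own non-targeting control. If neither works, I'll check spacer and protein. Otherwise, I'll take U1 if it wins and keep U6 if it doesn't.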